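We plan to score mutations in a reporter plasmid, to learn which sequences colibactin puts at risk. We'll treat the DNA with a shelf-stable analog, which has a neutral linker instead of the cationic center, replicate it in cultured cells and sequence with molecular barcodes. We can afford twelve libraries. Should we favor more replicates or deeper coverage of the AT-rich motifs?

Either allocation assumes that a stand-in aims where the original does, although one of its targeting parts is gone. When a single group both secures the right site and keeps a molecule off the wrong ones, deleting it moves those sites in opposite directions. They need not stop at a tie.

The cationic center probably does both jobs, favoring AT-rich grooves and opposing guanine's amino group. Your mutations could therefore gather at sequences that colibactin avoids, and extra replicates would only make the wrong map more convincing.

A neutral-linker analog can crosslink GC-centered sites well and barely touch the native one. This is known for only one compound, with pH a possible contributor, so test yours before committing libraries. Prepare single-site duplexes with one or two GC substitutions at central, reacting and flanking positions. Expose them to the analog and to colibactin-producing bacteria, with an isogenic nonproducer alongside, matching pH where possible. Compare each agent's subsaturating ranking on denaturing gels, and map the modified bases. If they disagree, even at sites colibactin rejects, spend the libraries on bacterially exposed plasmid and its controls.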